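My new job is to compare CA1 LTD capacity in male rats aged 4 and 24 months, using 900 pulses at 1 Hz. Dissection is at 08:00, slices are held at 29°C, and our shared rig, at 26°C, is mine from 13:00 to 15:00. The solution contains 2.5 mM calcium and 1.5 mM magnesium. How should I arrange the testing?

I would be scoring a possibly sluggish group just once, which can turn lateness into apparent weakness. Horse immune cells look underpowered in just that way when recording stops at a time suited to other mammals.

That error requires the test to arrive while the response is still developing. It happens with this LTD at around four hours after slicing, when aged tissue trails well behind adult tissue. But my booking starts five hours after dissection and ends at seven, and with these ages, temperatures and ions, that is the recommended window.

An ordinary matched comparison will do. I'll run one slice per booking, alternate ages by day, record ten minutes of stable baseline, and give one train each. I'll measure depression 30–40 minutes afterwards, with no added wait.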